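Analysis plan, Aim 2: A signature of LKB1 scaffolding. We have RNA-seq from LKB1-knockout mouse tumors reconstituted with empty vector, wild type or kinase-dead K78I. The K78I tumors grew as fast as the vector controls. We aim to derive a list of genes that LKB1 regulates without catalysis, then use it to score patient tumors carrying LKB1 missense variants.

Genes will not qualify through K78I rescue alone. This allele reportedly keeps roughly 10% activity, which can restore most transcription without slowing growth, so the signature would fill with kinase-dependent genes. We will first add inactive D194A at matched protein levels and check substrate phosphorylation. For genes clearly changed by wild type, we will compute (mutant − vector)/(wild type − vector) on log expression. Only genes rescued by both alleles will qualify. Because D194A resembles the knockout transcriptionally, few may remain, and patient scoring will proceed only if a usable set does.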